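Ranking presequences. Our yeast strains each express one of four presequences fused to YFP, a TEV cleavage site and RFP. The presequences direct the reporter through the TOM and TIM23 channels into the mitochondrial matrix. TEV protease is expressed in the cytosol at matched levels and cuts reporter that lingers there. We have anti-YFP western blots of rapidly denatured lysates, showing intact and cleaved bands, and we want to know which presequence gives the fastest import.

The usual readout, blotting for intact reporter, misleads when protease follows folded cargo inside and keeps cutting, as probably happens in peroxisomes. Mitochondrial matrix import unfolds the cargo, leaving bound protease behind, so use the blots.

1. Measure unsaturated bands, because saturation distorts ratios.
2. Calculate intact/(intact + cleaved) in each lane, because this estimates the share imported before cutting.
3. Confirm that reporter lacking a presequence is almost fully cut, so that survival reflects import.
4. Rank the presequences by intact fraction, since faster import leaves less time for cleavage.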